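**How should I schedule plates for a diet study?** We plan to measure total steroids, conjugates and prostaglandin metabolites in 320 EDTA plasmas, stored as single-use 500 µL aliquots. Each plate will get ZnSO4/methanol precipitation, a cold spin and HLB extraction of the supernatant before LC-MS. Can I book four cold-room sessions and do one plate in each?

**Best answer.** Most people would worry about repeated thawing, but your single-use aliquots cover that.

Before booking, look at what goes in the bin. Cleanup costs you any target that accompanies the waste. People purifying the immune protein BAFF with its receptor can lose almost all the complex in a cold spin, because it inexplicably precipitates on ice. Your pellets probably capture protein-bound analytes, so scarce compounds, and their responses to diet, could drop from view.

Your schedule needs a warm step before precipitation. Book a 37 °C shaker and allow each plate 15 minutes with 0.4 mg/mL proteinase K and 5 mM CaCl2. That improves recovery, and constant chilling is unnecessary. Don't substitute phosphoric acid to save time, as it can lower recovery. Then precipitate, spin cold and load onto HLB at about 25% methanol.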